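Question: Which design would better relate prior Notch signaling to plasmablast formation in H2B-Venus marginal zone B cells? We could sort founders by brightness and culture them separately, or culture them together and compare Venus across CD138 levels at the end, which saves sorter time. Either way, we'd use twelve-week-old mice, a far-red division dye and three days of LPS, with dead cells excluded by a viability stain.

Best answer: People will warn that dying cells lose fluorescence, but your viability gate covers that. The important difference is whether you measure the predictor before or after the cells acquire their fate. A trace read afterward may have been altered by the process it is meant to explain. In the pooled design, a dim plasmablast could have had a dim founder or a bright one whose Venus was removed. Calling both unsignaled would understate the Notch history of your plasmablasts.

Take the first design. Halving at division does not fully describe this reporter, since the Venus-low fraction climbs with CD138 even within a single generation. Nobody has established why. Nor should you label your dim founders Notch-negative: about half of marginal zone cells are dim yet rich in Hes1, with more Irf4 and Blimp1, suggesting that they are primed to differentiate.

Put the sort gate in the valley between the peaks, record each fraction's starting fluorescence, and measure Hes1 or Dtx1 in both. At harvest, compare CD138 frequencies at matched divisions, which should reveal any founder preference. Then check background-subtracted Venus against dilution, for example one-eighth of the starting value after three divisions, provided that this exceeds background. Readings below the prediction would suggest additional loss.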